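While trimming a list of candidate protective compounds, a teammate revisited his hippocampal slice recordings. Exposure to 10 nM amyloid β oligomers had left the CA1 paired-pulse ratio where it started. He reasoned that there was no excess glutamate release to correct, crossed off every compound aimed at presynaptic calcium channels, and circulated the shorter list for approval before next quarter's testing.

Treating a steady ratio as steady release is customary, but it is too weak a basis for discarding these compounds. Low oligomer doses can boost release without an evident ratio change, while high doses can depress release. Resting AMPA receptor desensitization may conceal the boost, although this is unreplicated and laboratories disagree over whether desensitization ordinarily lowers the ratio.

Above all, he should image release with FM1-43 or pHluorin under oligomers and vehicle, letting that receptor-independent result outweigh the ratio. If release rises, he can test whether CaV2.1 blockade prevents the rise, as it should if those channels drive it.

For secondary evidence, he should stabilize both groups in solvent-matched 100 µM cyclothiazide for at least 10 minutes. Keeping it present, he should record 25 and 50 ms pairs before and 30 minutes into treatment. A greater fall than vehicle in mean second slope over mean first, with first-response growth, supports increased release. Time-matched slices without cyclothiazide will let him measure the drug's own effect.

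Meanwhile, the compounds should stay listed.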